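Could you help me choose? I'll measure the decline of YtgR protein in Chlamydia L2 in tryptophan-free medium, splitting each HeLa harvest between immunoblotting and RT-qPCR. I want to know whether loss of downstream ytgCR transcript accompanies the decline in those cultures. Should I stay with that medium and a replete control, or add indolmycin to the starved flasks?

You'd be looking for a response at a single, fairly mild input, where a capable system may show nothing. Similarly, a stain that finds LRRK2 protein in human cells can miss it in mouse cells, probably because they contain less. Your medium can strongly induce the starvation marker trpRBA without the downstream ytgCR loss that indolmycin causes. To claim that starvation never causes that loss, you'd need harsher treatment and a positive control for it.

But you're asking what accompanies a protein change in those particular cultures. Whatever the gene might do under greater stress cannot alter that answer.

Stay with the medium, which suffices to lower YtgR. Use primers of 95–105% efficiency flanking the tryptophan codons, and compare 2^(Ct5′ − Ct3′) between conditions. If it's unchanged, report no detectable downstream loss under medium-only limitation.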